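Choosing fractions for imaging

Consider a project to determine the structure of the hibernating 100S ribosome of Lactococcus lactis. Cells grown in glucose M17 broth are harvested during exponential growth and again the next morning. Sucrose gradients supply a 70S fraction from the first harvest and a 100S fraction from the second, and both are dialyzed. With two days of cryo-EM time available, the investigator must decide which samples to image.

Screen both, since choosing by peak name can waste abundant dimers. This organism's long-form hibernation promoting factor (HPF) is itself a dimer, so a ribosome carrying it can probably recruit a second after fractionation. Count dimers (D) and monomers (M) on each grid, confirm a consistent 30S–30S contact, and calculate the paired share as 2D/(2D+M). Evidence for this behavior is narrow, so allocate microscope time according to those counts. If a dimer-free control is required, prepare it from a strain without HPF or without its C-terminal dimerization domain.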